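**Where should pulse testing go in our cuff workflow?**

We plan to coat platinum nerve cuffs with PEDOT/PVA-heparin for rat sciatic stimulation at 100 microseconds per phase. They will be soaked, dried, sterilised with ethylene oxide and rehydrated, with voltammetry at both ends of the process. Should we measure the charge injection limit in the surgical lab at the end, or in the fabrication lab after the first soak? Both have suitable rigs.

**Best answer**

Your two options are separated by treatments that act on the very material you are measuring. A number describes a material in the state in which it was tested, and a soft polymer need not return to that state after losing its water and meeting a reactive gas. Voltammetry can't settle whether it has, since charge stored over a slow sweep may be unavailable during a brief pulse.

In a related coating, PEDOT/PVA-taurine, drying and ethylene oxide sterilisation lower the injection limit even while storage capacity initially looks preserved. The evidence is thin and the cause unproven, so for your heparin version this is only a suspicion. If it holds, the early figure would permit more charge than the finished cuffs can safely deliver.

Choose the surgical lab, and make the limit measured after sterilisation, aeration and full rehydration your pre-implant baseline. Using charge-balanced biphasic pulses, raise the current until the voltage ending the cathodic phase, minus the access voltage, reaches −0.6 V against Ag/AgCl. Multiply that current by phase width and divide by geometric area. For the first batch, also test the same cuffs after a 24-hour initial soak, on the same rig. The paired values should show whether your coating shares the loss.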